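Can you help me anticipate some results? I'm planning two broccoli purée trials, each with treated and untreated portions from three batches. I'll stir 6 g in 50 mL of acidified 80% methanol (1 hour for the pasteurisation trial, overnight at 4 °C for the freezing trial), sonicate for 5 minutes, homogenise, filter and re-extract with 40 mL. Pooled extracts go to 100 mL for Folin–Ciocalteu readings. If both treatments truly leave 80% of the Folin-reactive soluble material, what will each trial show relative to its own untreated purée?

The detail that stands out is the difference in extraction time, one hour in one trial and overnight in the other. A longer soak could recover a little more phenolic material, or allow some loss of easily oxidised compounds such as ascorbate, which also reacts with the Folin reagent. Either could shift the absolute readings between trials.

Your comparison, though, is within each trial, where treated and untreated portions receive the same extraction. Any proportional difference in recovery cancels. For illustration, if the short procedure recovered 90% of the material, an untreated purée containing 100 units would read 90 and its treated partner would read 72, which is still 80%.

To change that ratio, recovery would have to differ appreciably between treated and untreated purée, for instance because heating or freezing opened cells that the extraction otherwise left intact. There is little room for that here. The tissue is already puréed, sits in roughly eight volumes of a solvent that readily permeabilises cells, and is then sonicated, homogenised and extracted again. Recovery of soluble material should be high after either stirring time. Acidified methanol also suppresses oxidative enzymes, and the low temperature further limits overnight losses, so the untreated purée should not deteriorate much faster than its treated partner.

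You should therefore expect both trials to show about 80% of their own untreated value, a fall of about 20%. If an untreated batch reads 100 mg gallic acid equivalents per 100 g, for example, its pasteurised or frozen partner should read near 80 mg. Calculate the treated-to-untreated ratio for each batch, then report the mean and spread of the three ratios for each trial. Individual ratios will probably scatter by a few percentage points, but the different stirring times should not make one treatment look gentler than the other.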